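An indicator that needs extra steps will miss whatever doesn't take those steps. I have two examples from my reading.

In mouse hunger neurons, an engineered Gs-coupled receptor drives prolonged feeding without detectably inducing c-fos, the customary sign of activation. A Gq-coupled receptor induces it readily. The reason for the difference is unknown.

In kidney chips, the control toxicant raises the injury marker KIM-1, but certain other lethal compounds don't, possibly because they suppress its shedding. Both markers earn trust with one agent and then fail with another.

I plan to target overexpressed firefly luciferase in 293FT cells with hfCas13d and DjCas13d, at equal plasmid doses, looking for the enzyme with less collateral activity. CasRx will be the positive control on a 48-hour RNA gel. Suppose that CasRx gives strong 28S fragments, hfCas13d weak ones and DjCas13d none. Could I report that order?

CasRx is my Gq receptor, or my control toxicant. It proves only that I can see CasRx-style damage, which its derivative hfCas13d may inherit. DjCas13d is known to dysregulate hundreds more genes than hfCas13d without leaving those fragments, so I would probably have the last two backwards.

I won't rank or rule out anything by the gel. I'll use a common mCherry backbone, four replicates, and each enzyme's own non-targeting guide. At similar knockdown, the winner is whichever retains the greater fraction of background-subtracted fluorescence at 48 hours, judged by the enzyme-by-guide interaction in a two-way ANOVA.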